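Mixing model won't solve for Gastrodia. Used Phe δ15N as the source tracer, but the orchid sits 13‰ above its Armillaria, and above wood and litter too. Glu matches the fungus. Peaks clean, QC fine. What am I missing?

Most likely Phe isn't a conservative tracer in Gastrodia. It works in animals because they break it down mainly without touching its nitrogen at the first step. Plants deaminate it with phenylalanine ammonia-lyase to make phenolics, enriching the remainder, and Gastrodia is rich in phenolics. That would put the orchid outside every source, where no mixture can reach it. High Phe with matching Glu is what I'd expect of a mycoheterotroph supplied by Armillaria.

1. Plot orchid minus fungus for every amino acid you have. If Phe stands out while most are near zero, metabolism is the best explanation. If several are high, suspect an unrepresentative fungal sample and use rhizomorphs attached to the tuber.
2. Check one orchid Phe peak by GC-MS if you haven't, since a symmetrical peak can hide coelution.
3. Drop Phe from the model and rerun with Glu, using bulk δ13C and δ15N as a cross-check. Use a Glu transfer offset near zero with generous uncertainty, because animal discrimination factors don't apply. Subtracting your observed 13‰ from Phe would be circular.
4. Remove wood and litter as direct sources, since their nutrients reach the orchid through the fungus.

That may leave only one source, in which case you don't need a mixing model. Mature Gastrodia is fully mycoheterotrophic, so report the Glu and Phe offsets from Armillaria separately, with the enzyme explanation as a hypothesis. Compare each with neighbouring green plants if you can, since enrichment in both supports fungal organic nitrogen uptake, though it won't give a percentage. Skip the trophic position from Glu minus Phe, which would fall about 1.7 levels below the fungus and make the orchid look autotrophic.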